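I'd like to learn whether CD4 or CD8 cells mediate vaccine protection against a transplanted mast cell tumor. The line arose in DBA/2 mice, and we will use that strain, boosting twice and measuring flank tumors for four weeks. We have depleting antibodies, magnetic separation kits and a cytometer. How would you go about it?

Rejection across a strain mismatch is the usual fear with transplants, but your hosts match the tumor. I'd think harder about removing cells by a marker whose specificity was defined in normal tissue, since unexamined populations may share it. The Rorc reporter used to count innate lymphoid cells, for instance, sweeps in T cells too. Should your antibody sweep in the tumor, slower growth could disguise the protection you had removed.

Depleting antibodies can strike tumors regardless of origin. Anti-CD4 probably does so to MOPC315 myeloma, which is reportedly CD4-positive. Your line is an open question, so start at the cytometer. Stain stock and tumor from untreated mice with both depleting clones, blocking Fc receptors and excluding dead cells and host lymphocytes. Deplete normally for any target the tumor lacks. For one it carries, pilot transfers of negatively selected immune T cells into naive mice, with and without that subset.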